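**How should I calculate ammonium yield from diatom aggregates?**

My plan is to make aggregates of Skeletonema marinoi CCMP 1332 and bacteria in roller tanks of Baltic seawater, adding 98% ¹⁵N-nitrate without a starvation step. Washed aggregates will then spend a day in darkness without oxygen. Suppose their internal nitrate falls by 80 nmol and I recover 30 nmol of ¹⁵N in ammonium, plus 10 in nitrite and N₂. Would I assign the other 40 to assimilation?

**Best answer:** No, those numbers alone would not show assimilation. Aggregates of this diatom loaded without starvation fall well short of the tracer's enrichment. Your 80 nmol includes both isotopes, whereas your 40 nmol leaves out everything made from unlabeled nitrate. Adding starvation is no assurance, since even starved and reloaded cells can end up only about half labeled.

Set aside three samples when the incubation begins, washed with nitrate-free NaCl at the tank's salinity. Spin them down and keep the pellets at -20°C. Use the cadmium/sulfamic acid assay for their ¹⁵N-nitrate and a NOx analyzer for their total nitrate. Labeled over total gives f, which you need afresh for each loading.

Now divide each product's ¹⁵N by f. If f were 0.55, your ammonium would become about 55 nmol and the other products about 18, leaving just 7 unexplained. Expect the corrected budget to come near closure in dark, anoxic aggregates like these. Report ammonium yield as (30/f)/80 using your measured f, and consider assimilation only for the remainder, 80 − 40/f.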